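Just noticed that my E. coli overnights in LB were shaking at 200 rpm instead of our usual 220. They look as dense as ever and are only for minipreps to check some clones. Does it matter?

No, it doesn't matter. Both 200 and 220 rpm are normal speeds for E. coli overnights, and the usual density tells you they had enough air. Go ahead with the minipreps as normal, and expect plenty of DNA for digests or sequencing.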